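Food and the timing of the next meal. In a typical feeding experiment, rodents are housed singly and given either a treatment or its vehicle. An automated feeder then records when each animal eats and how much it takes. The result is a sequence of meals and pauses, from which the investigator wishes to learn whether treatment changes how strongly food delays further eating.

Regress each pause on estimated gut fullness at its beginning. Meal size is a poor substitute because earlier food often remains, and dividing by it confounds baseline waiting with fullness-dependent delay. Starting from empty after a fast, calculate end-of-meal fullness as xᵢ = max(0, √xᵢ₋₁ − k × gap/2)² + grams, where gap is the preceding pause. Use a common k = 2√x₀/T, where x₀ grams clear in time T. Fit interval = a + bx, allowing for animal differences and separating light from dark. The intercept a estimates baseline waiting, and b estimates delay per gram.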